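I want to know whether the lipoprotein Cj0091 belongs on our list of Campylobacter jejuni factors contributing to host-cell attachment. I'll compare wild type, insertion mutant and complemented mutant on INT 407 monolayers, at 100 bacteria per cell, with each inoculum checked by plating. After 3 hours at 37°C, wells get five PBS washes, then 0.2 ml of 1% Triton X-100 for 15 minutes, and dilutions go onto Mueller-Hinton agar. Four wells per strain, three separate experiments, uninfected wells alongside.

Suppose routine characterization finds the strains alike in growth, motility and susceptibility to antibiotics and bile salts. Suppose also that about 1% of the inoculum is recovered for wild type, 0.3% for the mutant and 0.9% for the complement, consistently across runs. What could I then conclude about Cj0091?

Each colony represents a bacterium that was added, survived three hours, stayed through five washes, survived lysis and grew on agar. Plating the inocula accounts for input, while matching growth and motility argue against differences in multiplication or in reaching the monolayer.

Lysis is the next place to lose bacteria. A missing lipoprotein could weaken the envelope, and complementation would repair that too. However, Triton would have to kill about 70% of the mutant relative to wild type within 15 minutes. The outer membrane generally tolerates this mild nonionic detergent, and a defect that large should also show as sensitivity to bile salts or antibiotics. Neither changed, so selective killing is unlikely.

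The lysate also contains internalized bacteria, so a pure invasion defect could lower recovery. These are normally a small minority of cell-associated C. jejuni, too few to explain losing 70% of the count.

Cj0091 therefore belongs on the list. Its disruption reduces attachment to INT 407 cells about threefold, and restoration to 90% of wild type ties the defect to this gene rather than to polarity or a second mutation. Whether it binds the host directly or supports another adhesin remains open.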